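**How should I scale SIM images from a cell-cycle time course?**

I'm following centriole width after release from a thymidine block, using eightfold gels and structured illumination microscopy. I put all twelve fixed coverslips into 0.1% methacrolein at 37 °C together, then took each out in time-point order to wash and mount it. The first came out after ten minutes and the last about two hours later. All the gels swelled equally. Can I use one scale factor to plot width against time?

**Best answer**

A quick plot could show centrioles narrowing through the cell cycle even if their true width never changed. Your later time points spent longer in methacrolein, and exposure beyond about 7–10 minutes restricts centriole expansion. Expect a loss of roughly 15% at 20 minutes and a third by three hours. Equal gel swelling does not rule this out, and SIM cannot help because the rings are physically under-expanded.

The losses at intermediate times are too poorly known to support a correction curve. I would repeat the preparation as follows.

1. Stagger the starts so that every coverslip gets the same exposure, say nine minutes, to 0.1% methacrolein at 37 °C.
2. Move each straight into PBS and wash two or three times, 5 minutes per wash. Never let coverslips queue in the anchor, and don't move it into the gel mix.
3. Gel for an hour at 37 °C using 12% dimethylacrylamide, 34% sodium acrylate, 10% acrylamide, 0.0001% bisacrylamide, 1% NaCl, and 0.15% each of APS and TEMED in PBS.
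4. Denature in 200 mM SDS, 200 mM NaCl, and 50 mM Tris (pH 6.8) for 1.5 hours at 85 °C.
5. Wash and swell the gels, stain them, swell them again, and measure each gel's factor.
6. Include a control whose native diameter is independently known for your marker. Image about 20 end-on centrioles at a fixed position along the barrel, and divide mean expanded diameter by native diameter. Look for agreement with the gel factor, continuous staining, and an unchanged ratio between concentric rings.

The window has only limited validation in cultured cells. If your control fails, test 3, 7, 10, and 20 minutes, then vary denaturation, keeping whichever condition matches the gel. After that, you can scale each time point by its gel factor and make your plot.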